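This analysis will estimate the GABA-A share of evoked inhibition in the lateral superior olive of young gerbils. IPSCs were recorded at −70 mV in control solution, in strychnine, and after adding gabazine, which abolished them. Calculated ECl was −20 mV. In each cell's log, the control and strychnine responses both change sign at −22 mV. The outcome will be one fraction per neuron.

Comparing currents at one voltage is standard, but it misleads when GABA and glycine responses reverse at different potentials, especially if one lies near the holding level. That problem, reported in some preparations but not others, calls for slope conductances. Here the logged reversals coincide, so both components have the same 48 mV driving force, which cancels. We will check the log entry as we load each cell, then divide mean current in strychnine by mean control current over 4–20 ms. We will report this as the GABA share, stating the stimulus used.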